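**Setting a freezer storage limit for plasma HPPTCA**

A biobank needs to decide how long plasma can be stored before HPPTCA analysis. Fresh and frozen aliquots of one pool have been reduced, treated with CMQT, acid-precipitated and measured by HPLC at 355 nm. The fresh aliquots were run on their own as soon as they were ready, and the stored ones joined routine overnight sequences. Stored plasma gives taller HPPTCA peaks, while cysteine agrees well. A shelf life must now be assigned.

**Hold every acidified preparation, including calibrators, for five hours at room temperature before centrifuging and injecting.** Leave the excess CMQT in, and neither chill nor neutralize the mixture.

Precipitation does not end the labelling of HPPTCA. Acid appears to open its ring, after which the spare reagent slowly converts it to a derivative that is stable for 48 hours or more. Cysteine is labelled beforehand and hardly shifts. The fresh aliquots were therefore probably read before their peaks had formed, whereas the stored ones developed in the queue. Dividing by that low baseline suggests a gain during freezing and can conceal real decay.

To confirm the cause, inject a new preparation at hourly intervals and once more the day after. Expect a rise followed by a plateau. Use the time you observe, since the five-hour figure has not been widely tested.

Restart the storage series with fresh plasma, as the original baseline is unusable. At each interval, calculate percentage remaining as 100 × stored concentration / fresh concentration. Set the limit at the last interval before results leave your acceptance range.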